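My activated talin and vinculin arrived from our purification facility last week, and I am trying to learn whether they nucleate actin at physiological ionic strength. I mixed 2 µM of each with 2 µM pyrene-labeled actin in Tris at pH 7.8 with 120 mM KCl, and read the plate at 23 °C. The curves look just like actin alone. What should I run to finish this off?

Curves like yours reflect competing influences: salt weakens electrostatic contacts, while warmth and lower pH promote actin assembly. You copied only the cell's inhibitory influence, which can hide a working complex. Rerun in 100 mM KCl at 37 °C, with the pH adjusted to 7.0 at that temperature, and compare maximum slopes with actin alone. Add a control set at 25 mM KCl, pH 7.8 and 20 °C. If neither shows stimulation, question your proteins' quality or activation. If the warm run works, test 120 mM next, where activity remains uncertain.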